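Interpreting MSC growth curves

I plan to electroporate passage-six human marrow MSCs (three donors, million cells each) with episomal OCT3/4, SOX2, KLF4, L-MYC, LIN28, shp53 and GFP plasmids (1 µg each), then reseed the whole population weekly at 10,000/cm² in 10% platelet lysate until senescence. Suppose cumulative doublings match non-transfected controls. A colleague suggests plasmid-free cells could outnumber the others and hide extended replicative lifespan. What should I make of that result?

The final number counts descendants of cells that survive electroporation, attach and are carried through each reseeding. Perhaps tens of percent of survivors receive plasmid, with fewer receiving the full set, so unmodified cells could well dominate the early counts.

Growth to senescence changes that balance. Unmodified cells stop dividing, while any with extended lifespan continue and take over. As a rough illustration, if 20% of cells gained five doublings, the final yield would rise about sevenfold, adding nearly three cumulative doublings. Even 1% gaining ten doublings would add about 3.5. A substantial extension would therefore appear as a later plateau or renewed outgrowth.

Responders could also leave with the cells discarded each week. Reseeding samples them roughly in proportion, however, and a 25 cm² flask receives 250,000 cells, including about 2,500 from a 1% subpopulation. Losing them would require extreme rarity or a prolonged growth disadvantage.

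The plasmids themselves are diluted and silenced over successive divisions. A lasting reset of lifespan would remain in the descendants after plasmid loss, whereas an effect that vanished without adding divisions would be a real failure of this treatment to extend lifespan.

Provided early GFP confirms reasonable delivery and cultures are followed to sustained arrest, matching curves mean that this protocol produced no appreciable extension of replicative lifespan in these donors' cells. Masking by plasmid-free cells is unlikely, because the experiment selects for the very cells supposedly hidden. A slight gain in a small minority could escape detection, but that does not overturn the negative result.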